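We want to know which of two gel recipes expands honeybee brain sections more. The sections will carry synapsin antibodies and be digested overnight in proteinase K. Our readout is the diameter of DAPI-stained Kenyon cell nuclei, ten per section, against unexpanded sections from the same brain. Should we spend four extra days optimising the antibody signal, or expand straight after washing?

People will warn that nuclear size varies among cell types, but you are using Kenyon cells throughout.

Your protocol does include a destructive step after labelling, and it is common to give up too early on whatever comes through one. Small anchored fragments can stay detectable when the whole molecule is gone. In digested bee brain, another round of primary and secondary can make synaptic staining much brighter, so your synapsin channel may well be dimmer than it could be.

However, that matters only if the answer depends on antibody brightness. Yours comes from a DNA dye, and brighter synapsin would change none of the diameters. Expand straight after washing, using six 15-minute water changes. For each specimen, divide the mean expanded nuclear diameter by the mean unexpanded diameter, and compare those factors between recipes across several brains.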